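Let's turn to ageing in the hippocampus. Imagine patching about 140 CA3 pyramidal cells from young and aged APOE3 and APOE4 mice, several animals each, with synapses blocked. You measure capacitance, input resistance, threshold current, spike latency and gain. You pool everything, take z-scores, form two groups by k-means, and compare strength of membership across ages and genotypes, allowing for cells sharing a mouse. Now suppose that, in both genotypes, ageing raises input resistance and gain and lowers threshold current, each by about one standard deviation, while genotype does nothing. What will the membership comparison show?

I first wonder whether pooling could cancel the age effect. Every cell is scaled against the same mean and standard deviation, so the difference survives. It would disappear only if I standardized within each age.

Could k-means split along something else, such as cell size? That would need a competing pattern stronger than three variables shifting together. Input resistance, threshold current and gain already tend to covary, and capacitance and latency often follow the same excitability axis, so ageing reinforces the likeliest split. I estimate the age groups lie roughly 1 to 1.7 standard deviations apart along it, depending on those correlations.

I also need membership to refer to the same cluster for every cell, since closeness to each cell's own cluster could be equal at both ages. With the usual score for a named cluster, that cancellation doesn't arise.

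I therefore expect aged cells to show stronger membership in the more excitable cluster in both genotypes, with no systematic genotype effect or interaction. Roughly 70 to 80% of aged cells should fall there, against 20 to 30% of young cells, probably enough to detect after allowing for shared mice. That reflects overlapping, shifted distributions and needn't imply two distinct cell types.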